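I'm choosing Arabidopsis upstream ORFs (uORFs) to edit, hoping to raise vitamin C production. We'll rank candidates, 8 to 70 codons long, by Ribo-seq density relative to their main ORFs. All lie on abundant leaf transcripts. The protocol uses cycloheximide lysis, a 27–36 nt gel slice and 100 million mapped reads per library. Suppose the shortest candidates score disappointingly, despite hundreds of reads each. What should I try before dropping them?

Most people would suggest deeper sequencing, but with hundreds of reads per candidate, counting noise is unlikely to be your difficulty.

I would look at the step that decides which fragments get counted at all. A filter cancels out of a ratio only if it removes the same share from top and bottom. When the rejected material is concentrated on one side, that side shrinks, and does so again in every repeat.

Your filter is the gel. It keeps footprints from ribosomes with an occupied A-site, but loses the 21–25 nt ones left when that site is vacant. These occur despite cycloheximide, usually as a minority, though they can approach half. They can be enriched near start codons and, on one lab's evidence, at stops and in 5′ leaders. Your shortest uORFs are little more than a start and a stop, so their scores are probably too low, and you could discard a useful editing target. Other labs' results are mixed, and the error may be slight.

Measure it by making libraries from a 20–38 nt slice. Plot both read ends around stop codons for each length: short and long footprints should share 5′ ends and differ by about 8–12 nt at their 3′ ends. Confirm that the short reads are periodic. Then calculate per-codon density on each uORF and main ORF for short, long and combined reads, and see whether the combined ranking rescues any candidates before you drop them.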